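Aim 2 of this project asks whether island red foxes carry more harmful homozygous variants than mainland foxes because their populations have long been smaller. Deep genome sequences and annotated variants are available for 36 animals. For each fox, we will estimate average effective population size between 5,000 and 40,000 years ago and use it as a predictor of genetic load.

One spurious PSMC peak could distort this predictor. Subdividing the youngest interval throughout is no safeguard, since that removes peaks from some genomes and adds them to others. Every fox will therefore be analyzed under the undivided `-p` pattern `"4+25*2+4+6"` as well as `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Its average will come from whichever curve has the smallest isolated jump above adjacent intervals, chosen without reference to load. Wider rises will not count against a curve. As this rule is unvalidated, we will repeat the regression with one pattern for all foxes.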